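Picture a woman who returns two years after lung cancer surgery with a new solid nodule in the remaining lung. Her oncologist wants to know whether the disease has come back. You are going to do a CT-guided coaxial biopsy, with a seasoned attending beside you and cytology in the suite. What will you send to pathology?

Most of you would send a few handsome cores and stop. You would miss about one cancer in ten. So, if she is stable, aspirate through the introducer before you withdraw, and put some in 10% formalin for a cell block. Alone, that block is worse than cores, but they fail partly in different people, and together they halve your misses. My bet is that the syringe catches tumor when the cores come up short or land wide. Send both, however handsome the cores, believe either one that shows cancer, and keep chasing this nodule if neither does.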